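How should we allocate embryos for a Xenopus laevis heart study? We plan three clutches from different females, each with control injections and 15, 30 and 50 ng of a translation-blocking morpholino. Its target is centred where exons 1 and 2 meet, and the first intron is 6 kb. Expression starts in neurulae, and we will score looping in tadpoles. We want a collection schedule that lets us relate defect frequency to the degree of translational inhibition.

Variation between females is already handled, because every clutch receives every treatment. The schedule depends more on your having a target that is stitched together from two distant stretches. A molecule built to recognise the seam can still attach to either edge beforehand, and probably gets in the way of the stitching. One treatment then lowers output by two routes, which an endpoint measurement adds together.

In this case the edges flank intron 1, and the endpoint is protein. If you save only lysates and fixed tadpoles, any loss through mis-splicing will be counted as translational inhibition. You would overestimate it, with no RNA left to put things right.

An oligo spanning a junction can cause intron retention even though only about 12 consecutive bases match the pre-mRNA. Nobody knows how common that is. Since translation blockers within internal exons can cause skipping, a redesign would need checking too.

From every clutch and treatment, therefore, freeze a pool of perhaps ten neurulae for RT-PCR, with a matched pool for protein. Use flanking exon primers, reaching into exon 3 if exon 2 is internal. Add a primer inside intron 1, because a product carrying 6 kb extra will probably fail to amplify. Require any retention signal to persist after DNase, vanish without reverse transcriptase and rise above the sibling controls, and then sequence it. Decay can keep that signal faint, so also measure correctly spliced RNA against a reference transcript at each dose. Schedule this analysis for the first clutch before you inject the other two.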